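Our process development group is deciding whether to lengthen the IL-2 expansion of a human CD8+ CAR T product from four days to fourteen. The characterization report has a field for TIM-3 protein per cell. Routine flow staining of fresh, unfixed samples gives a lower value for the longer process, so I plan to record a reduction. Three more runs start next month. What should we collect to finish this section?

Collect whole-cell lysates alongside your flow samples before recording any reduction. CD8+ effectors expanded for two weeks can accumulate TIM-3 internally while displaying less, so unfixed staining can make an increase look like a decrease. That needs checking directly in CAR T cells.

Split every harvest, staining half as usual and lysing half. Immunoblot equal cell numbers from both days on one membrane, within the linear detection range. For each run, divide the late background-corrected signal by the early one in each assay. Report both ratios, using the blot for protein per cell.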